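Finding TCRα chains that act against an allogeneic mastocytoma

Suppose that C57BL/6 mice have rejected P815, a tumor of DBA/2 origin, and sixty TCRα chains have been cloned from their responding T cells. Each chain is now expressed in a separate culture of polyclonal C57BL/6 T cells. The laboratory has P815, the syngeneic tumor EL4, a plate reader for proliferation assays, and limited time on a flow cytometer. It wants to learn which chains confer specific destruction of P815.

Screen against both tumor cells and splenocytes of the tumor's haplotype, and test every hit from either screen for killing. Using P815 alone can forfeit roughly half of the effective chains, because killing need not come with measurable proliferation. Splenocytes may offer better costimulation and more peptides, although these explanations remain unproven.

Begin by exposing DBA/2 splenocytes and control C57BL/6 splenocytes to mitomycin C at 25 µg/mL for 45 minutes at 37°C. After three washes, combine 300,000 with 100,000 responders per round-bottom well. Alongside them, expose P815 and EL4 to 50 µg/mL for 60 minutes, wash, and combine 50,000 with 100,000 responders per flat-bottom well. Set up responders without stimulators too. Grow triplicate 200 µL cultures for 72 hours, develop with a tetrazolium reagent, and repeat independently.

Analyze each screen on its own, using ANOVA with Tukey's correction. A chain qualifies when its allogeneic response is significantly greater than its own backgrounds and than the allogeneic responses of untransduced and vector-only cells. **One qualifying result is enough.** Each stimulator can detect chains that the other misses, so insisting on both loses killers.

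Next, incubate each candidate's T cells for 24 hours with untreated fluorescent tumor cells at 2:1, stain with propidium iodide, and calculate:

Dead fraction = dead fluorescent targets ÷ all fluorescent targets

Accept chains that raise P815 death significantly above that seen with control T cells while sparing EL4. This result is decisive, since a splenocyte response may concern an antigen the tumor lacks. Conversely, splenocytes cannot reveal a tumor-specific antigen unless supplied with it.

Finally, tabulate killing against both screens, including a sample of chains that failed both. The estimate of half rests on little evidence, and the loss may be smaller with costimulatory tumors or more sensitive readouts. The killers detected only by splenocytes show its size in your system.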